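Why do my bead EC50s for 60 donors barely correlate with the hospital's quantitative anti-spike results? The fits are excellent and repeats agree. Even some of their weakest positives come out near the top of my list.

My best bet is that your EC50s discard signal height. On beads, donors can plateau at heights orders of magnitude apart, and EC50 marks only the midpoint of each donor's own curve, so a weak sample with a low plateau can outrank a strong one. Excellent fits and repeats won't reveal this.

Overlay the background-subtracted MFI curves, without normalization, for five strong donors and five misplaced weak ones. If the weak curves level off lower, reanalyze all 60 by area under the curve over the same log-dilution range, and don't force a shared top. Also try the signal at about 1:100, ideally as log(antigen-bead MFI / empty-bead MFI). A near-plateau signal can still rank donors, unless strong samples converge on one ceiling and need further dilution. Compare both readouts with the hospital values by Spearman correlation. If the curves share a plateau, EC50 is reasonable, as is interpolating against a reference serum and multiplying by the dilution. Also confirm that you are ranking correctly, since a higher reciprocal dilution means a stronger sample.

If those weak positives really are bright, test them on beads without antigen. Signal there indicates nonspecific binding, which calls for a better blocking diluent or preadsorption with blank beads.

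If the binding is specific, check what the hospital measures. An RBD total antibody assay can rank donors differently from a full-spike IgG assay, especially across variants. Match the antigen and isotype, confirm that the draw dates agree, and exclude results capped at their upper limit. Should disagreement persist, test a dozen discordant samples in an independent quantitative ELISA.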